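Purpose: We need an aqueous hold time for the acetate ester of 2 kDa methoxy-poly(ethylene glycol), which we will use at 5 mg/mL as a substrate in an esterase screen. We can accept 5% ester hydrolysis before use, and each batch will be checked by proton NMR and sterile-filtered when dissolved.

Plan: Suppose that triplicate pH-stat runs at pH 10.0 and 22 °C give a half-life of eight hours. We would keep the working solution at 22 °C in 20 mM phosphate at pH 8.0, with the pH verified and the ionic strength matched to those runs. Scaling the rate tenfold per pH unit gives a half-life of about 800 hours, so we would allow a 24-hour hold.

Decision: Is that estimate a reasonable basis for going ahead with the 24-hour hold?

An 800-hour half-life means we would lose about 2.1% of the ester in 24 hours and reach 5% at about 59 hours. The real rate could therefore be nearly two and a half times our estimate before we exceeded the limit. The question is whether anything that was hidden at pH 10 could add that much at pH 8.

The eight-hour half-life corresponds to a hydroxide rate constant of roughly 0.3 per molar per second, which is sensible for a simple acetate with a neighbouring ether oxygen. At pH 8 this gives about 2.4 × 10⁻⁷ per second. Uncatalysed hydrolysis of such an ester should be hundreds of times slower or more, and acid catalysis is negligible. We should thus still be well within the range where the rate follows hydroxide concentration.

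Phosphate is the main thing the pH-stat runs would not capture. With about 17 mM present as the dianion, it would need a catalytic constant near 2 × 10⁻⁵ per molar per second to use up our margin. That is plausible for an activated aryl ester, but a PEG alkoxide is a far poorer leaving group, and we expect the contribution to be small. The polymer itself has no ionisable groups to assist cleavage, and at this concentration it should be freely dissolved, with no aggregation to change the kinetics.

Nor should the pH drift appreciably. Our solution contains about 2.5 mM ester, so 2% hydrolysis releases around 50 µM acid. Even though phosphate buffers rather weakly at pH 8, that would lower the pH by only about 0.01, which slightly slows the reaction. We would need to be about 0.4 units too high to reach the limit, and verifying the pH rules that out. Temperature and ionic strength are matched, sterile filtration deals with microbial growth, and the NMR check will show whether a batch starts out appreciably hydrolysed.

Provided the runs give the supposed half-life, we can be confident that the estimate is a reasonable basis, and we should go ahead with the 24-hour hold as planned.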